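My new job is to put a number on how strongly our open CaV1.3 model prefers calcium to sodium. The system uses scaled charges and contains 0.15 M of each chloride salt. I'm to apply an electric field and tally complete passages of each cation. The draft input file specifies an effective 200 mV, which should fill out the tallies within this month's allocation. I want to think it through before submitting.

That voltage risks erasing what I'm measuring. A charge-scaled CaV1 pore that favors Ca²⁺ by tens to one at 100 mV passes the two ions about equally at 200 mV. I need to get my events from longer trajectories. I'll set scaling factor × input field × box height to 100 mV. With perhaps one Na⁺ crossing every ten microseconds, even tens of microseconds will leave a wide interval. I'll request the extra time and report the ratio as the model's value at 100 mV, without calling it physiological.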